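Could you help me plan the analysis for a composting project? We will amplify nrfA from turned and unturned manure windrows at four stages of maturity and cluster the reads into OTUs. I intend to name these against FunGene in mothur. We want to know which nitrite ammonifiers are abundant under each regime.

In agricultural soil, FunGene's plain lineages leave many abundant, treatment-responsive nrfA OTUs as just Bacteria, while a clade-labeled database leaves far fewer unclassified. Whether labels or closer references are responsible is unsettled, and compost needs checking.

Gather clade-assigned references, including soil and compost clones, and prefix every rank with the sequence's clade. At one cutoff, compare FunGene with this set, prefixed and unprefixed, measuring errors on known sequences withheld from all three. Count and report clone-only matches as clades, not organisms. Switch if you gain needed names without more errors; otherwise keep FunGene and seek closer references for any gaps.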